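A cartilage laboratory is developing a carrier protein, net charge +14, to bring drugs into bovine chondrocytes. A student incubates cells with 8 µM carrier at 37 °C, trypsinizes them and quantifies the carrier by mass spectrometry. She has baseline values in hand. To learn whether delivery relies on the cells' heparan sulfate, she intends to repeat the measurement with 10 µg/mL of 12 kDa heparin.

**Question 1. If the carrier does use heparan sulfate, must her heparin wells read lower?**

No. That expectation assumes that bound carrier stays outside. When protein outnumbers the sites on long chains, micrometre-sized aggregates can form and uptake can increase severalfold, probably because cells endocytose them. Trypsin cannot remove material that is already inside.

Her chain concentration is 10/12 = 0.83 µM, so the protein-to-chain ratio, R, is nearly 10. The capacity of a chain, n, is best measured by calorimetry, but dividing its roughly 55 negative charges by 14 gives about four. Her carrier is well in excess.

**Question 2. Which doses should she use?**

She needs a series on both sides of R = n, which falls at 8 × 12/4 = 24 µg/mL. The competition control should start at R = n/3 or lower, meaning at least 72 µg/mL. A suitable series is 0, 3, 10, 24, 72 and 150 µg/mL, run before she decides on replicate numbers. Arithmetic cannot replace it, since low doses inhibit some cationic peptides and laboratories get different results. The guideline rests on little data and may shift with serum, labels or concentration.

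**Question 3. How should she interpret any increase?**

She should examine carrier alone and low-dose and high-dose mixtures by dynamic light scattering, and dose cells without spinning or filtering the mixtures. She should repeat the enhancing dose at 4 °C, where endocytosis stops, against carrier alone at 4 °C, since cooling itself lowers uptake. She should also try a heparin fragment of about 20 sugar residues.

An increase that accompanies particles, turns into inhibition in the cold and vanishes with short chains points to aggregate endocytosis. It does not demonstrate better cytosolic delivery, because lysates include endosomes. Nor does it exclude heparan sulfate dependence, which she can test with heparinases.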